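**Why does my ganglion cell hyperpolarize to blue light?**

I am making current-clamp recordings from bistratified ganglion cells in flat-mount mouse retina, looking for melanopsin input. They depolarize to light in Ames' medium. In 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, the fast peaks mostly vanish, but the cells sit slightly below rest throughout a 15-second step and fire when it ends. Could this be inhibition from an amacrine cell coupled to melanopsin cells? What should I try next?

**Best answer**

OFF bipolar cells receive cone input partly through GluK1-containing kainate receptors, which 40 μM DNQX may not fully block. Any surviving excitation is present in darkness, withdrawn by light and restored at offset. That would explain both your dip and your burst. Your cells' ON response does not rule this out, because L-AP4 can unmask OFF input.

Add the GluK1 antagonist ACET at 1 μM before invoking melanopsin. Record in control medium, L-AP4, all three blockers, and finally with ACET added. At each stage, give 15-second steps from about 11 to 13.5 log photons/cm²/s. Compare the lower voltage envelope in the last five seconds with baseline, and inspect the offset separately.

Leakage varies little with intensity and largely disappears in ACET. Melanopsin typically gives a slow, lingering depolarization that grows with intensity and survives ACET.

The evidence covers few cells, labs disagree, and population spike recordings may show no leakage. Check it in your own voltage traces, with a time-matched control lacking ACET to exclude slow wash-in.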